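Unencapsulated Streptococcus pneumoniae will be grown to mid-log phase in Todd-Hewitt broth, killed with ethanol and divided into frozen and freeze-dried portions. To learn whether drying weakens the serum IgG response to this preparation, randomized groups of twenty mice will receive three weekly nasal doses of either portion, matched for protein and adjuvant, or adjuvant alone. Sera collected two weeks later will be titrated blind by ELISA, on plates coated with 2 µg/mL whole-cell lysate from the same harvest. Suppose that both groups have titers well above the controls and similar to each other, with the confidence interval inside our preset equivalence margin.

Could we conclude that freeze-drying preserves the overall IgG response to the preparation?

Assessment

The same harvest supplies both the immunogen and the plate coating, so I first wonder whether the titers could reflect something shared other than bacteria. Todd-Hewitt broth contains heart infusion and peptone, and some could carry over. However, these contribute mostly small peptides and nutrients, which are poor immunogens and coat plates poorly. A harvested cell pellet contains overwhelmingly bacterial protein. Antibodies to broth are therefore unlikely to be abundant enough to conceal a loss of antibacterial IgG.

Next, the lysate might capture antibody regardless of immunization. Pneumococcal teichoic acids carry phosphocholine, which natural mouse antibodies recognize, and adjuvant can raise background reactivity. But those natural antibodies are largely IgM, and either effect would appear in the adjuvant-only sera. Titers well above those controls cannot be explained that way.

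Ethanol denatures some proteins as well as killing the cells, so fragile epitopes might be gone before drying begins. That treatment precedes the split, though, and the question concerns this ethanol-killed preparation. The frozen portion is the appropriate comparator, and a common coating gives both groups the same targets.

Could three adjuvanted doses and a complex lysate hide a difference? Boosting can narrow differences in potency, and abundant antigens can outweigh the loss of a minor one. Those points would matter for claims about lower doses or individual antigens, whereas this claim concerns total response under the regimen actually given. Serial titration guards against a saturated ELISA signal, and a confidence interval inside a preset margin, from randomized animals measured blind, is positive evidence of equivalence.

Yes, I would conclude with good confidence that freeze-drying preserves the overall serum IgG response to this preparation, within the chosen margin, at the dose and schedule tested.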